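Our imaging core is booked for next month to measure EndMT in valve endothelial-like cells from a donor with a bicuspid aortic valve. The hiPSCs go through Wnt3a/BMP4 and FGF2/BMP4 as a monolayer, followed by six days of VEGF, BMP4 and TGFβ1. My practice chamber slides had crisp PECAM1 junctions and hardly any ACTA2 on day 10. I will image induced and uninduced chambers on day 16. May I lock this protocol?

Before locking it, drop BMP4 and TGFβ1 after day 4. They promote EndMT, and even cultures with crisp junctions and little ACTA2 can lose endothelial identity by your imaging day without being induced.

Specify your progenitors with just 100 ng/mL VEGF in E6, and leave the uninduced chambers in that medium until fixation. This should keep them largely stable.

Experience elsewhere is mixed, including when drift starts, so test this donor before your booking. Stain uninduced slides on days 10, 13 and 16, and proceed if cobblestone shape, PECAM1 and nuclear NFATC1 persist.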